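Anyone using a reporter built to be destroyed unless a partner RNA shields it would expect cells lacking the RNA to be dark. Under too strong a promoter they glow, probably because synthesis outstrips degradation. More generally, a negative control can stop being negative when supply exceeds the cell's means of containing it.

**Exercise**

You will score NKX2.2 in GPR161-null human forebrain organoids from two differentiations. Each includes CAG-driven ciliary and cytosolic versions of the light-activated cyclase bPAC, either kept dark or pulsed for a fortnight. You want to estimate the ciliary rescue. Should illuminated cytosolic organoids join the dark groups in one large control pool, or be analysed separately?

**Solution**

Pooling assumes that containment holds under heavy, prolonged production, which is when it is most likely to fail. Here cAMP corresponds to the reporter, and confinement to a compartment corresponds to degradation. Whether confinement really gets overwhelmed is untested, but the illuminated cytosolic group does lose ventral progenitors. Pooling it would lower the control mean, widen the scatter and understate the rescue.

Analyse it separately. Chronic cAMP elevation counteracts the ventralisation caused by GPR161 loss, whether it is generated by ciliary bPAC, cytosolic bPAC or forskolin. Label the illuminated cytosolic group a dorsalising treatment unless specificity has been established for this dose and duration. Keep all four groups, subtract each construct's lit ventral fraction from its dark one, and give confidence intervals for both changes and their difference.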